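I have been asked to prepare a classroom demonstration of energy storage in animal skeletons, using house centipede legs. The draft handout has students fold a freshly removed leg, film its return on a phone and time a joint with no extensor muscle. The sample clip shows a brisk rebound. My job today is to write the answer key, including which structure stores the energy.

Ordinarily I would credit a spring because the body is gone, but that assumes detachment releases the fluid. A narrow coxa can apparently trap hemolymph, as in millipedes, letting the fold itself build pressure.

I will remove that basal segment, retime the rebound, then test one joint with both adjoining segments cut open midway. A return lasting seconds, or none, would suggest hydraulics. If it stays brisk, I will slit the ventral membrane, sparing the hinge, and see whether extension stops. Stone centipedes seem to use that membrane, but the evidence is too thin to assume mine do.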